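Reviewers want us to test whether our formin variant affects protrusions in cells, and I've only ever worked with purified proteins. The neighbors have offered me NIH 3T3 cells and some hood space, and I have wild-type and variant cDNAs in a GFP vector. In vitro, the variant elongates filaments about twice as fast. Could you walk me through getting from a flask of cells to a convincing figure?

I'd transfect the cells, let them spread on fibronectin and compare filopodia at matched GFP levels. First check your constructs, because many full-length formins are autoinhibited and may need an activating deletion in both versions.

1. Have a neighbor teach you sterile technique. Grow cells in DMEM with 10% calf serum at 37°C and 5% CO2, splitting before 80% confluence. Test for mycoplasma and freeze spares.
2. Seed 150,000 cells per well in six-well plates. Next day, transfect GFP alone, wild type or variant, using about 2 µg of endotoxin-free DNA with Lipofectamine 3000.
3. After 24 hours, replate sparsely on #1.5 coverslips coated with 10 µg/mL fibronectin and allow an hour to spread.
4. Fix in warm 4% formaldehyde for 15 minutes, permeabilize in 0.1% Triton for 5, and stain with red phalloidin.
5. Image 30 modestly expressing cells per construct at 63x with identical settings. Measure filopodial length and density blinded in Fiji.
6. Do three independent transfections and run statistics on their means.

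Strong adhesion to fibronectin can mask extra filopodia in 3T3 cells, though this may not apply to formins. If you see dense stress fibers and few filopodia, compare all three constructs on poly-L-lysine or bare glass before concluding that the variant has no effect.

Show representative images, per-cell plots with experiment means, and a GFP blot confirming intact, similarly expressed proteins.

If GFP marks filopodial tips, film them every 2 seconds, since extension speed is your closest match to the biochemistry. The difference may be under twofold, as monomer supply and membrane tension can limit growth.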